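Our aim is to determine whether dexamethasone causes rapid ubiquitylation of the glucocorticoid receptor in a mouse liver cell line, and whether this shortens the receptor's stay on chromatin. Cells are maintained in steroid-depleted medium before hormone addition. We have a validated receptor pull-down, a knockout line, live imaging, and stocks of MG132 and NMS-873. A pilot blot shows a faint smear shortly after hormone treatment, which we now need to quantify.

The usual first move would be an hour of MG132 before hormone, or NMS-873 as a supposedly safer alternative. Either could erase the response. These drugs probably sequester ubiquitin in existing conjugates, leaving too little for a sudden demand, and the loss can exceed any gain from blocked removal. Our primary measurement will therefore use no inhibitor.

The evidence comes from UV responses in human cells, depletion is inferred, and other laboratories' findings are mixed. We will check whether suppression occurs in our system.

1. **Find the peak.** We will harvest at 0, 5, 15, 30 and 60 minutes after hormone, using denaturing lysis and nuclease digestion before the pull-down.
2. **Compare schedules.** At that peak, we will compare vehicle with each drug given an hour before, together with, or shortly after hormone. Each schedule will have a hormone-free partner. Simultaneous or later dosing is unproven and will be adopted only if it improves on vehicle.
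3. **Quantify.** For each sample, R equals ubiquitin signal divided by recovered receptor. We will report R divided by R for hormone-free vehicle.
4. **Assess supply.** We will measure free ubiquitin and, in parallel dishes, a second induced event such as UV-triggered XPC ubiquitylation. Reduction of both after pretreatment will support general depletion.
5. **Test function.** We will seek a ubiquitylation-deficient receptor that still binds hormone, enters the nucleus and binds DNA. Its chromatin residence will be compared with that of wild type, each expressed in the knockout line.
6. **Identify other drug effects.** We will treat the mutant cells with NMS-873. Additional changes will point to actions beyond receptor ubiquitylation.

Chromatin retention will be reported separately from modification, because a retained receptor may carry less ubiquitin.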